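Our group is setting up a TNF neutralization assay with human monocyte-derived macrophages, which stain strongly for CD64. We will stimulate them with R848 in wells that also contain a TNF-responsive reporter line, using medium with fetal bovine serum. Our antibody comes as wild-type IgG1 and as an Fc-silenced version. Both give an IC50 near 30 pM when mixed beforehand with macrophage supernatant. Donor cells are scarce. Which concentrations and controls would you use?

Titrate both antibodies from 60 nM through twelve threefold dilutions, expecting wild type near 30 pM and the silenced version near 300 pM. That top dose is 100 times the upper end of a 150-600 pM planning range for the silenced antibody.

It is natural to think that an antibody unable to bind Fc receptors will behave identically with or without macrophages. However, it loses the benefit of premixing and must intercept TNF as it emerges next to the reporters. Wild type faces the same difficulty, but attachment to CD64 should roughly cancel it.

1. Measure both premixed baselines with each donor's conditioned medium and the same reporter readout.
2. Confirm CD64 on each preparation. If priming is needed, try 10 ng/mL IFNγ overnight.
3. Pilot the cell numbers in a 96-well plate. The THP-1 starting conditions are 250,000 producers, 20,000 reporters and 8 µg/mL R848, but adherent macrophages will probably need a lower density.
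4. Follow antibody-free wells over time and choose the signal peak, which may come early for TNF.
5. Add the antibody series together with R848 and read at that time.
6. Fit four-parameter curves, require upper and lower plateaus, and average log IC50s across donors. Give each co-culture-to-baseline ratio along with the ratio between formats.

To check the cause, confirm that the formats separate in co-culture while remaining equal in supernatant, and measure TNF mRNA in case production has changed. Blocking CD64 should move the wild-type curve toward the silenced one if anchoring is responsible.

I am extrapolating from limited evidence on IL-23 in a single cell line, where the mechanism is itself inferred. TNF also has a membrane-bound form that could alter the outcome, so try one donor before committing the rest. Any advantage seen in bovine serum may shrink when human IgG competes for CD64.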